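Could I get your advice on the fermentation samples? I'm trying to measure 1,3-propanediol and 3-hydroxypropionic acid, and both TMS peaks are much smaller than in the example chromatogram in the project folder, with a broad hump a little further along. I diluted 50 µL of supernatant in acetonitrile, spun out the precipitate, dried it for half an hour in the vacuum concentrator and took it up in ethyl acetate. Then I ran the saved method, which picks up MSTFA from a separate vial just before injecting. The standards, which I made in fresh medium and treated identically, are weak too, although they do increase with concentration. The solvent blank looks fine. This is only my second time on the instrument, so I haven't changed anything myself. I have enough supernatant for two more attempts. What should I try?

Most likely the silylation is incomplete because the residue is still wet. Your method gives MSTFA only seconds to react, and water consumes it. The hump could be partly reacted material, such as glycerol from the medium. Since the standards are weak too, you can troubleshoot with those and save your supernatant.

1. Try drying more thoroughly and derivatizing in the vial. Dry a standard until no liquid remains, perhaps 60 minutes without heat, but not overnight, as the diol can evaporate. Add 50 µL of dry pyridine and 50 µL of MSTFA in the hood, cap, vortex and heat at 60 °C for 30 minutes. Spin and transfer to an insert. Ask the instrument's owner to help you copy the method with the MSTFA pickup turned off.

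2. The compounds may also be staying in the tube. At neutral pH, 3-hydroxypropionic acid dries as a salt that barely dissolves in ethyl acetate, and the residue can trap the diol. Heating the whole residue with reagent, as above, helps with this too.

3. The MSTFA may be spent or not getting picked up. It degrades in a punctured vial, and a clean blank wouldn't reveal that. Use a fresh ampoule, and check the vial's position and fill level.

To tell these apart, run three matching standards with fresh MSTFA: one prepared as before, one dried longer, and one derivatized in the vial. If the first recovers, it was the reagent. If the second does, it was water. If only the third does, the problem was dissolving or reaction time. Allow for any difference in final volume.

If all three stay weak, derivatize some pure diol without medium. A strong peak means the medium is using up reagent, so dry just 10 µL of sample. A weak one means it's time to ask for a liner and syringe check, and to confirm the example's concentration and split ratio.

Once the standards look right, run your samples the same way alongside a fresh calibration.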